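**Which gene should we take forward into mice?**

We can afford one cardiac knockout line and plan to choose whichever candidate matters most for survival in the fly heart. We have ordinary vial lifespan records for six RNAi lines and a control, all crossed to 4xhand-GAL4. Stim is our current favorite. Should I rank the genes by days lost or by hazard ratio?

Either ranking could mislead you. With that driver, Stim knockdown also injures wings, probably because wing hearts express hand, and flies may die stuck in food. Its apparent cardiac deficit can be inflated roughly 2.5-fold. That number is uncertain and will not transfer to your other genes, so the order could change.

Rerun the candidates and control, removing both wings from every adult on the day it emerges. Rank by control median lifespan minus knockdown median in those flies. Before paying for mice, confirm your winner with tinC-GAL4, which keeps wings undamaged.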